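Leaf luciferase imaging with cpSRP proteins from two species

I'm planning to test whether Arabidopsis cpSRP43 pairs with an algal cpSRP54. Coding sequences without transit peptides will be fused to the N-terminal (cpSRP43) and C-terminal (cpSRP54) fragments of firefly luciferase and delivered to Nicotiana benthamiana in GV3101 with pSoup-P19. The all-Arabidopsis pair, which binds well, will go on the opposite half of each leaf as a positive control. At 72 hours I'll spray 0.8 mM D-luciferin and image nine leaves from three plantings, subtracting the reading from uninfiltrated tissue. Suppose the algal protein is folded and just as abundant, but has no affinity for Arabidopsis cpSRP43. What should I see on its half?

Consider what the two fusions experience over those three days. Without transit peptides, they accumulate in the cytosol, helped by P19, and remain apart from the leaf's own cpSRP proteins in the chloroplast. They should still be plentiful at 72 hours, when luciferin enters cells that have the ATP and oxygen needed to make light. They collide constantly, but with no affinity between the partners, nothing holds the luciferase fragments together.

Could those encounters produce light anyway? Overexpressed fragments do complement occasionally, and cpSRP43 is a chaperone, so some stickiness is conceivable. To mislead you, though, this would have to approach the output of a pair that binds well. The standard firefly fragments associate weakly and reversibly, so chance encounters do not build up a permanent pool of active enzyme. A folded algal protein also offers little of the exposed hydrophobic sequence that cpSRP43 binds in its clients. I would expect a faint background, well below the positive control. Subtracting uninfiltrated tissue will not remove that background, so a slightly positive value would not indicate binding.

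The leaf also arrives at the camera having just been in the light, and its chlorophyll gives off a brief afterglow. This fades during the usual five to ten minutes in darkness while luciferin soaks in, and the remainder is largely shared with the tissue you subtract. It should not make either half look positive.

You should see little or no luminescence on the algal half, at or slightly above uninfiltrated tissue, beside a clearly bright Arabidopsis half. As a rough estimate, expect a tenth of the positive signal or less. Absolute brightness will vary between leaves, but the contrast within each leaf should be consistent.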